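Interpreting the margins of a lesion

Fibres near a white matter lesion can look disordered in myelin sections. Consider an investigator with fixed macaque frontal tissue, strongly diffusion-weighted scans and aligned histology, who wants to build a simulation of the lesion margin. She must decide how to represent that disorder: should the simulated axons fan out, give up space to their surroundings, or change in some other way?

Stain metrics vary together in white matter, so a slope on one includes effects of the others. Here, myelin dispersion taken alone firmly implies extra-axonal signal replacing intra-axonal signal, and the simulation would wrongly encode disorder as axon loss.

Instead, regress each shell's spherical mean and anisotropy jointly on myelin density, myelin dispersion, Nissl density and Nissl dispersion. Comparing the myelin dispersion slopes with model predictions then recovers fibre dispersion. Because even the top candidate can fit badly, graph its prediction against those slopes. If they correspond, represent the disorder by fanning the axons.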